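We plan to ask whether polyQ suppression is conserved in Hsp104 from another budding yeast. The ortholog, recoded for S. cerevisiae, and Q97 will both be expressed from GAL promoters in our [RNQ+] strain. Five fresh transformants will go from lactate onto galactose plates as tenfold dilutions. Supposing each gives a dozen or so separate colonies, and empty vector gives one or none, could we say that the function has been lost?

Codon usage would be most people's concern, but your recoding deals with that. Look instead at the timing, because you are asking a protein to rescue cells while it is itself only beginning to accumulate. If damage outpaces protection, just a minority of cells get through, and real activity resembles a rare accident.

Q97 aggregates within hours, and under your conditions even native Hsp104 can yield nothing better than scattered colonies. You would risk reporting an evolutionary loss that never happened. Indeed, spontaneous escape should be about as frequent with empty vector, so an excess in all five transformants would point toward suppression. Such colonies probably arise from cells that gradually lose their Rnq1 seeds.

Record those counts, and run a second set after overnight growth in selective 2% galactose, including native Hsp104 and empty vector. Equalize densities before spotting. That preculture gives uniform rescue with native Hsp104 and leaves the vector inhibited, and if your ortholog works similarly, its spots should fill in too. Confirm a positive by retransforming and checking Q97 expression. Consider loss of function only if the ortholog is expressed yet matches the vector by both routes while native Hsp104 rescues.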